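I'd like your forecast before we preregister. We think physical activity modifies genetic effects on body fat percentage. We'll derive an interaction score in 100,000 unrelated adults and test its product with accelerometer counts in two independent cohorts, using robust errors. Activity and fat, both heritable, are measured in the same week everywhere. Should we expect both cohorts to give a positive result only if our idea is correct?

Most reviewers would start with misreported exercise, which your accelerometers take care of. My attention goes to the exposure being an inherited behaviour that the outcome could itself change. Any term calculated from such a measurement may hold a concealed copy of the outcome, and will correlate with it in every population where the same biology applies.

Carrying more fat plausibly discourages movement, and genes may decide how strongly. Call that sensitivity g. The counts then contain g×fat, your discovery scan assembles an estimate of g, and the tested product includes about g²×fat. So both cohorts could come out positive if you are right, and also if fat modifies the genetics of activity. Their agreement would make the mistaken reading look secure. Robust errors offer no protection, as they leave the inflated coefficient where it is.

Preregister a product of the interaction score and an additive polygenic score for activity. Train the latter in your discovery sample, and confirm that it predicts counts in each cohort. The model should still include measured counts, the additive fat score, the interaction score and covariates. Register the mirror analysis too, with activity as outcome and both scans rerun, and correct for the two directions.

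Expect weaker signals, because the score captures only part of activity. If only your direction is significant and the reverse test is reasonably powered, you have directional support, though no proof of causation. If both are, modification may run both ways. If the signal appears only with measured counts, commit to reporting it as unresolved.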